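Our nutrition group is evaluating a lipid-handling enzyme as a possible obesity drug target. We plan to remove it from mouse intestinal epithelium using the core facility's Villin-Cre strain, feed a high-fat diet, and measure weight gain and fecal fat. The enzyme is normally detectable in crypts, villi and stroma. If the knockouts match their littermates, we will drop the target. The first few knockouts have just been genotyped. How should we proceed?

Stain several of those first knockouts for the enzyme before breeding the diet cohort. Use Swiss rolls covering duodenum, jejunum, ileum and colon, and treat stromal signal as your positive control. Express enzyme-positive crypts as a fraction of all crypts scored, separately for each mouse and segment. Continue only when it is close to zero. If patches keep turning up, identify the core's allele and move to another driver, with JAX 021504 the first candidate if you aren't already using it.

Genotyping and deletion PCR cannot exclude leftover normal epithelium, which might absorb enough fat to make you discard a good target. The driver can decide the outcome. For Lsd1, mice made with the constitutive Robine line retain protein in roughly 10-40% of the lining and appear well, while fully deleted 021504 mice gain weight poorly and develop diarrhea.

That evidence comes from one gene, and findings elsewhere are mixed, so verify whichever line you use with your allele. Then track weights from two weeks old against Cre-negative fl/fl littermates, and repeat the staining when the diet ends.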